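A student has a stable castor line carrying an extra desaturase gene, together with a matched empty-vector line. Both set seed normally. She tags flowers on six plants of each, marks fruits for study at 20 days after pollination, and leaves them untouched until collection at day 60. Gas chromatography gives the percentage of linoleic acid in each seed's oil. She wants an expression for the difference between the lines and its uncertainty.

Most people would subtract the line averages, and that is correct here. Each plant's average equals its line's mean plus independent variation. The estimated difference is therefore D = m₁ − m₀, where m averages six plants. Independent variances add, giving a standard error of √(s₁²/6 + s₀²/6), where s is the standard deviation among plants.

Had she delivered the gene by injection at day 20, almost every seed would have aborted, and she would have needed to inject near day 40. Her seeds inherit the gene and are never pierced, so the ordinary calculation stands.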